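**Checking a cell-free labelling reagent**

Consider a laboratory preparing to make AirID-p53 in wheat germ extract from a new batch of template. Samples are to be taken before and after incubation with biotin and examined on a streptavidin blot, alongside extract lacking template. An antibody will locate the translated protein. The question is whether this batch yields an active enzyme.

The protein's own biotin band answers this question. That readout fails for unfused AirID from wheat extract or E. coli, which remains blank even when active. Here the enzyme is joined to p53, and this fusion does become labelled, possibly on the p53 portion. Load equal amounts, find the fusion with the antibody, and compare streptavidin signals at that position. The comparison reports activity, though it says nothing about partner specificity. Accept the batch if the band strengthens during incubation and exceeds the no-template control.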